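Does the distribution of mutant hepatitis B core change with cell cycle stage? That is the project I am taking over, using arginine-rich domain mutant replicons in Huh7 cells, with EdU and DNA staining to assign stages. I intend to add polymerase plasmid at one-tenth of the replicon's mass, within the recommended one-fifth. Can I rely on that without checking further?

As a starting dose, yes: at least one pronounced nuclear phenotype survives low helper. But my stage differences could be small, and even low doses reportedly tend to reduce nuclear scores, so I need a check.

I will test wild type and a known nuclear mutant with helper or equal empty vector, scoring blind with identical timing and antibody, and matching core levels by Western blot. If either loses nuclear share, I will cut the dose. Each mutant's cell cycle comparison will also include wells without added polymerase.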